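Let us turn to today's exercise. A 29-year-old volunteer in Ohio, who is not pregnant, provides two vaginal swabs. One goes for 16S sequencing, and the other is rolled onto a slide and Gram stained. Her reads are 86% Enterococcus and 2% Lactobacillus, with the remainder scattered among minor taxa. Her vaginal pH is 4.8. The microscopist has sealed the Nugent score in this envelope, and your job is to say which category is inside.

Notice that Enterococcus dominates, while Lactobacillus, Gardnerella and BVAB1 are all scarce. This is where converting taxa into points lets you down. You would award four for missing lactobacilli, nothing for cocci, and announce an intermediate score. Your best prediction is actually 0–3, because that is how such smears most often read. The same goes for Staphylococcus dominance.

Why? The cause has not been tested. Just one to four Lactobacillus-like rods per field give a score of 2 when nothing else scores, and readers may also count other Gram-positive cells as lactobacilli.

So classify first. Align her taxon names with VALENCIA's, call her proportions p and each reference centroid q, and maximize θ = Σpq / (Σp² + Σq² − Σpq). She should fall in subtype IV-C2, and you predict from smears paired with that subtype. Her pH does not overturn this, since over half of these communities exceed 4.5.

The subtype is rare and the evidence modest, so we still open the envelope. Even a low score would establish neither Lactobacillus dominance nor health.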